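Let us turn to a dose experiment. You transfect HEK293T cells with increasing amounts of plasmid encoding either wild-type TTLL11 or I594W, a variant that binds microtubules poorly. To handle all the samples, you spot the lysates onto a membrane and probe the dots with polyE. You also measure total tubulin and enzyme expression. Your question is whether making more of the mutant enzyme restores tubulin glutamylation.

Suppose the mutant's dots darken with dose. Have you shown rescue? You cannot tell, because a dot pools every protein that polyE recognises. In these cells, TTLL11 has another substrate, still unidentified, and the mutant continues to modify it. Your empty-vector blank cannot remove a signal that the transfected enzyme creates.

So take those lysates to a gel that separates α- from β-tubulin, and stay within the linear range. Find each tubulin with its own antibody. Please do not assume that the first band under α is β, because the other substrate sits between them. Draw three boxes, and run the gel longer if they overlap.

At each dose, divide β polyE by total tubulin and subtract the empty-vector value. Plot that against measured enzyme expression, and give the middle band its own curve. Rescue means that the β curve climbs towards wild-type levels.

Our knowledge of this extra band comes from qualitative overexpression blots, so let your own lanes tell you how large it is at each dose.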